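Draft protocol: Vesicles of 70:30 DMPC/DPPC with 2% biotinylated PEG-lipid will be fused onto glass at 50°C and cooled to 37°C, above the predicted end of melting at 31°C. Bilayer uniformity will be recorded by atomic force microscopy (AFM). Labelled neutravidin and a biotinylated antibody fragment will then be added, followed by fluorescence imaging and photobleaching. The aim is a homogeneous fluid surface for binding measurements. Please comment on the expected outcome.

Comments: The fine structure is recorded before the surface is complete, under conditions bordering on a phase change. In such conditions the next ingredient may itself alter the structure, leaving the record out of date.

Here that ingredient is neutravidin, whose binding produces domains less than 300 nm wide in this mixture. Topography and mobility suggest gel, although the mechanism is unexplained. Expect a smooth bare scan, and then uniform fluorescence and full recovery, because the domains are unresolved and the fluid around them is continuous. The draft would thus pass a patchy surface as homogeneous. Revise it as follows.

1. Prepare 70%, 80% and 90% DMPC mixtures and a DMPC reference, with the same support and anchor fraction. Confirm similar protein loading by fluorescence.
2. Scan the bare working mixture at 37°C in 3 µm fields. Add neutravidin in the liquid cell at the assay loading, and rescan after about an hour.
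3. Check that new features are absent from coated DMPC and disappear reversibly on warming, as gel should.
4. Photobleach each coated composition at 37°C, and plot mobile fraction and diffusion coefficient. Full recovery with diffusion reproducibly below the reference, even by 15%, suggests obstacles.
5. For the binding measurements, choose a composition well inside the range where diffusion matches the reference.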